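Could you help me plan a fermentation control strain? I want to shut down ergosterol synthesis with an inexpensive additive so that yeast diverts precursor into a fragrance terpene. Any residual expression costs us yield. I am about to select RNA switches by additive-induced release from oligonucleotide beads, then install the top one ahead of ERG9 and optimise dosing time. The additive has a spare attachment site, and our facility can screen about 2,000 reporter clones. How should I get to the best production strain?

Dosing cannot rescue a leaky switch, so broaden the selection before building strains. Your beads discard aptamers whose docking segment is tied up in their fold, possibly including the tightest repressor. In parallel, select half the library on additive-coupled resin for about ten rounds. After bead-derived hits start recurring, commit the facility's remaining capacity to late resin pools, however inert they seem overall, looking for isolated strong responders. This benefit is thinly documented, so retransform and compare the leaders from both routes. Install the strongest at ERG9, and only then optimise timing.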